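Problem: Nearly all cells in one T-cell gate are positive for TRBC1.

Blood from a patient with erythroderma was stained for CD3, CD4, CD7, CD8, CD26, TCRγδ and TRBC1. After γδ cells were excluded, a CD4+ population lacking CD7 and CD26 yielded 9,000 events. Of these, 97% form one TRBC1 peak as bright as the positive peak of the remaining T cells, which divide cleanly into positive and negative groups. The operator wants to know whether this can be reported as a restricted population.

Action: Report TRBC1 restriction. A result from this antibody alone becomes indeterminate when a subset stains dimly, between the negative and positive peaks, because benign T cells can produce that pattern as an artefact. These cells are as bright as the internal positive control, so that concern does not apply. They were also selected on other markers, and 97% comfortably exceeds the usual 85% threshold. No additional TRBC2 stain is needed for this call. Give the population's size and phenotype, and interpret it alongside the skin findings and blood morphology.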